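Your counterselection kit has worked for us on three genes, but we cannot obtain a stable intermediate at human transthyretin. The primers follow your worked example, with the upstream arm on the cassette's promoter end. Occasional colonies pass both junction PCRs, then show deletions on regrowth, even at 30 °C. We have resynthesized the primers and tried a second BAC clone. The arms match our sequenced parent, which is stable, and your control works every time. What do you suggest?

I suggest reversing the cassette. Your primers point it in the gene's direction, which at human transthyretin can prevent a stable intermediate, whereas the opposite orientation can be maintained. The cause is unknown, though its promoter may read through into neighboring sequence and make something E. coli cannot tolerate, so deletions take over. Our example's orientation is not a requirement.

1. Keep both homology arms, but swap the cassette-annealing portions of the primers so that the upstream arm joins the end opposite the promoter. Re-pair your junction primers accordingly.
2. Run both orientations side by side at 30 °C. Prescreen by PCR across both junctions, restreak several positives, including small ones, and compare digests with the parent after two passages. Retransform a verified BAC into a fresh streptomycin-resistant host to remove unmodified copies, and confirm streptomycin sensitivity.
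3. Meanwhile, sequence two or three existing deletions. Variable losses beyond the cassette's far end would fit readthrough. Identical breakpoints within repeats point instead to recombination, in which case shorten Red induction and move the intermediate promptly into a recA host without Red for checking and storage.

If the reversed cassette also fails, add a strong bacterial terminator, such as rrnB T1T2, at its outgoing end, or move the insertion site while keeping your edit within the region replaced in round two. For a small edit, you can also skip the intermediate by using a lagging-strand oligo and screening pools by PCR.

Your second-round donor needs no change after reversal, since it replaces the whole cassette. Any reporter must still point in the gene's direction.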